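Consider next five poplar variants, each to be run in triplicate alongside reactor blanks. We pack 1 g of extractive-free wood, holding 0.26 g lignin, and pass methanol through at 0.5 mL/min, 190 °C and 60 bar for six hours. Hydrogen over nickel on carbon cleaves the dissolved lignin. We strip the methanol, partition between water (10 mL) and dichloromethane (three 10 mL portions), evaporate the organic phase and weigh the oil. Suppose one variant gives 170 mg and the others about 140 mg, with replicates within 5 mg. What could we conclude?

Let's put the masses on a common basis. With 260 mg of lignin going in, 170 mg of oil is about 65% and 140 mg is about 54%. The 30 mg gap is six times the replicate spread, so we need to ask whether the workup could create it.

Could we be pouring phenolics away with the water? Our expected products are mainly propyl- and propanol-substituted guaiacols and syringols, plus dimers and oligomers. They stay un-ionised in neutral or mildly acidic water and generally favour dichloromethane, particularly once the methanol is gone. Even with a modest partition coefficient of 3, three equal-volume extractions leave only 1/64 behind, or under 2%. To explain the gap, four variants would need to lose about 18% of their oil while the fifth lost almost none. A few very polar products may escape, but a selective loss that large is implausible for similar woods treated identically.

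Could the extra mass be something other than lignin? We have removed the extractives beforehand, sugars and polyols strongly favour the water, and the blanks reveal material shed by the reactor. Some retained solvent or carbohydrate-derived material may raise all the weights slightly. However, with drying to constant mass, we have little reason to expect an extra 30 mg in every replicate of just one variant.

We can conclude that this variant gives about 21% more lignin-derived oil, or roughly 12 percentage points more on starting lignin, under these conditions. Since the lignin input is the same, the likeliest explanation is that its lignin is more readily extracted by methanol over the six hours. Weighing the oil counts monomers and larger fragments together, so we would need calibrated gas chromatography before claiming a higher monomer yield, and structural analysis before attributing the difference to particular linkages.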